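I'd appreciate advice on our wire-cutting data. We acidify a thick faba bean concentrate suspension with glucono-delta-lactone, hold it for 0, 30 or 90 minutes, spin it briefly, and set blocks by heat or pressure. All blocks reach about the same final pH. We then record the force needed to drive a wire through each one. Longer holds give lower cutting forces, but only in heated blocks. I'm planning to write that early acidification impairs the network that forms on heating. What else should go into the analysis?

Your wire has already exposed the first thing to examine, so photograph the cut faces from every treatment. During a longer hold, acid may weakly gel the suspension before the spin, preventing air from leaving. Heat would coarsen that air into cavities, while pressure would shrink it. A wire crossing cavities meets less material and ready-made cracks, so the force can fall with no change in the network.

Then measure storage modulus on discs from matching blocks. Use roughened plates, establish the linear range with a strain sweep, and compare at 1 rad/s.

If longer holds give larger cavities and easier cutting but a similar modulus, suspect defects and withhold your claim. If modulus and cutting force fall together in cavity-free blocks, your explanation is plausible.

Should cavities differ, degas a fresh suspension before gently stirring in the acidifier, remixing gently after any spin. That control has not been validated, so verify that cavities decrease and then look for recovery of cutting force. Any remaining softness could involve coarse aggregation.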